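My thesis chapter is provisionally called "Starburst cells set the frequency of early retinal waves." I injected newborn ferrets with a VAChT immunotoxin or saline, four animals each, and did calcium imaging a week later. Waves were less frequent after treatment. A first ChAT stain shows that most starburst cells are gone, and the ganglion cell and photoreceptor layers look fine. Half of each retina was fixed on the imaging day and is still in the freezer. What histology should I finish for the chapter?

Use the frozen tissue to find out whether the horizontal cells are still there, because your title depends on it. Even when the antibody stains starburst cells alone, the conjugate can kill other developing cells that take it up. Horizontal cells can be almost eliminated from a retina whose ganglion cell and photoreceptor layers look as reassuring as yours. How widely this happens across conjugates and ages is unknown, so you need your own counts.

First, cut the halves vertically, choosing comparable eccentricities in treated and saline animals. Every section will then show every layer at the age you imaged.

Second, run three stains with a DAPI counterstain. Use ChAT for the target, calretinin for both horizontal cell types and Brn3a for ganglion cells. If tissue runs short, give calretinin priority over Brn3a.

Third, count one class at a time. Identify horizontal cells by their shape and their place at the outer margin of the inner nuclear layer, and keep calretinin-positive ganglion cells out of that count. Record retinal thickness too.

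Fourth, average cells per millimeter within each ferret and calculate each class's loss as 1 − (treated density / saline density). Plot all the losses next to the starburst loss. Four animals per group can leave a real reduction of a fifth or so nonsignificant, so show intervals and avoid declaring cells spared from a p value.

Fifth, verify any surprise with another marker, since fading expression can resemble death. Calbindin provides that check for A-type horizontal cells.

Finally, revisit the title. Loss largely confined to starburst cells supports it. If another class is substantially depleted, say that immunotoxin treatment lowers wave frequency and leave the starburst contribution open until a more selective, independent experiment tests it. That outcome would not show that horizontal cells control waves, and the animals would still be useful for studying the consequences of disrupted retinal circuitry.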